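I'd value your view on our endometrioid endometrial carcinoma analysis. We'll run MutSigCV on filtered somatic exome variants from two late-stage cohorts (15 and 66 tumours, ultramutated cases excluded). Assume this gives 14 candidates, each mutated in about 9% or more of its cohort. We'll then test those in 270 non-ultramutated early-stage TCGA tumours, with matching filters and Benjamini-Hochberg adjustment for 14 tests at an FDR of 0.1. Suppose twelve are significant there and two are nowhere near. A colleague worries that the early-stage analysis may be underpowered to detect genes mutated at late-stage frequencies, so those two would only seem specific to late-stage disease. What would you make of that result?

Let's put numbers on the power worry. A gene mutated in 9% of 270 tumours would appear in about 24, with a rough sampling range of 15 to 34. For a typical gene in non-ultramutated tumours, we'd expect only a few background hits. We also have about four times as many tumours as in the larger discovery cohort, and we correct for just 14 tests. To miss such a gene entirely, we'd need an exceptionally high background or poor coverage, and twelve successful detections argue against any general lack of sensitivity.

We should also ask whether discovery flattered the late-stage frequencies. Nine percent of 66 is only six tumours, and a candidate from the cohort of 15 could rest on two or three. Selected frequencies tend to run high, so the size of any stage difference is uncertain.

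We'd conclude that low power at late-stage frequencies is an unlikely explanation. Twelve genes are significantly mutated at both stages, while two are reasonable candidates for late-stage enrichment, though they could still be rare early drivers. We'd report their counts by stage with confidence intervals and a direct comparison, then seek confirmation in an independent late-stage cohort.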